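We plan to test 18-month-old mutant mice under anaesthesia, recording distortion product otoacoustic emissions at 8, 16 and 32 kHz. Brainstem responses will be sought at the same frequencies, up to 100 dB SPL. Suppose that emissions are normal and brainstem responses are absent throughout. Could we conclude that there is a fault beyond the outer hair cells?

**Best answer:** You're leaning on a signal that can look full with much of its source gone, which normally leads people to underestimate damage. Old mice can keep good emissions with half or more of their apical outer hair cells missing, possibly because the survivors suffice.

For that to mislead you, the hidden loss would have to explain the deafness. But even losing all outer hair cell amplification raises thresholds by only about 40 to 60 dB, leaving responses to very loud tones. Your emissions also show that sound gets in.

So yes, take the standard reading. Report a fault in the inner hair cells, their synapses or the neural pathway.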